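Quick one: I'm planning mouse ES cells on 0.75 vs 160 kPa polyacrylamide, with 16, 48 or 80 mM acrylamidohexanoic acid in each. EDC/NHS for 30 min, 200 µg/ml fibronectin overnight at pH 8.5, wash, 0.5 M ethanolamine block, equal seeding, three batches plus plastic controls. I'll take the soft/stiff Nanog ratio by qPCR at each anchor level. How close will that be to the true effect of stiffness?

My first thought is that the anchor also sets how much fibronectin binds, so coating could masquerade as stiffness. But 200 µg/ml overnight is a generous excess, and fibronectin is large enough to couple mainly at the surface of either gel. To mislead, one gel would need coating sparse enough to limit attachment. That is most plausible at 16 mM, and the fivefold anchor series should expose it as a shifting ratio.

I also notice that the anchor adds charge, which can swell the gel and alter its modulus, especially the soft one. Medium salts screen much of that charge, and ethanolamine converts remaining activated esters to neutral amides. Even a twofold shift would be small beside a roughly 200-fold stiffness contrast.

Could leftover EDC or ethanolamine stress the cells? EDC hydrolyses, and both diffuse out of thin gels within minutes to tens of minutes, so ordinary rinsing and equilibration in medium should suffice.

I expect the ratio to be close to the true stiffness effect, probably within the scatter between batches, with Nanog likely higher on soft gels. Agreement across anchor levels would support that reading. If 16 mM alone differs and attachment there is poor, I would rely on 48 and 80 mM.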